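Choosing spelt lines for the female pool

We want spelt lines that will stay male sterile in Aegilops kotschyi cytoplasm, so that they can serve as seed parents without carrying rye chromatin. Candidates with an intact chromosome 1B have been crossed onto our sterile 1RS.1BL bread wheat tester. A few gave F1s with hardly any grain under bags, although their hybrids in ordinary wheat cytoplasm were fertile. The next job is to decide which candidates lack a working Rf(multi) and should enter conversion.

Do not commit a spelt to conversion yet. An allele that seems inactive in the F1 can restore normally one backcross later at the same dose, which would ruin a seed parent. The fertile hybrids show that the failure involves the cytoplasm, but they cannot trace it to the spelt's 1BS.

1. Use each sterile F1 as the female and the 1RS.1BL maintainer as the male. The mother passes on the kotschyi cytoplasm, and any intact 1BS in the progeny must come from the spelt.
2. Identify 1B + 1RS.1BL seedlings by markers or chromosome banding. Eggs transmit both chromosomes normally, so sow about twice as many as you need.
3. Grow a known single-dose restorer, the sterile tester and wheat-cytoplasm controls on the same bench. They provide the benchmark, reveal stray pollen and expose poor growing conditions.
4. Bag heads before flowering, then divide seeds by spikelets for each plant. Pooling would conceal differences among siblings.
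5. Judge the plants against the single-dose restorer. One copy gives about 2 seeds per spikelet, or two thirds of full set, so a fully fertile standard would make a normal allele look weak. Recovery is the most probable result, and it means the spelt carries a functional restorer.
6. Take any family that remains sterile through further backcrosses, and cross its spelt parent to a second tester before accepting it as nonrestoring. Restoration can vary from normal to nil between backgrounds, so also test each intended hybrid combination directly.
7. Do not replace these crosses with F2 ratios. Pollen without the restorer competes poorly in this cytoplasm, and the expected sterile quarter can almost vanish.

Nobody knows why such F1s fail, though genetic background may contribute. The evidence is limited greenhouse work in wheat, so let your own backcross establish how each spelt behaves.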